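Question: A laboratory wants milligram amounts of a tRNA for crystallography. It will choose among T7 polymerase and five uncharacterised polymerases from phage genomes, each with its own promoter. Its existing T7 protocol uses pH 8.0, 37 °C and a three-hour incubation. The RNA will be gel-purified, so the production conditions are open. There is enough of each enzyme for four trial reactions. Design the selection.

Model answer: The candidates differ in origin, while the only available protocol was developed for one of them. Applying such a protocol to all tends to conceal the ability of those whose optimum is furthest away. Cell-fusion assays offer an example: a truncated receptor, repaired with a peptide, performs misleadingly badly on the intact receptor's timetable, probably because it needs longer to engage.

Here the existing protocol would give T7 the advantage. A new enzyme with a different pH preference would be scored too low, and the laboratory might pass over its best producer.

Where to search is an empirical matter. On limited evidence, genome-mined phage polymerases can show a narrow maximum near pH 6.5, and T7 buffer then understates them about two- to sixfold. A series ending at 7.0 can miss most of the improvement, and whole-unit steps can straddle it. The first trials should therefore use 40 mM MES at pH 6.0 and 6.5, and HEPES at 7.5 and 8.0. Check each pH at 37 °C with nucleotides and magnesium added. Measure purified full-length tRNA, and scale up the enzyme and pH that together give the most.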